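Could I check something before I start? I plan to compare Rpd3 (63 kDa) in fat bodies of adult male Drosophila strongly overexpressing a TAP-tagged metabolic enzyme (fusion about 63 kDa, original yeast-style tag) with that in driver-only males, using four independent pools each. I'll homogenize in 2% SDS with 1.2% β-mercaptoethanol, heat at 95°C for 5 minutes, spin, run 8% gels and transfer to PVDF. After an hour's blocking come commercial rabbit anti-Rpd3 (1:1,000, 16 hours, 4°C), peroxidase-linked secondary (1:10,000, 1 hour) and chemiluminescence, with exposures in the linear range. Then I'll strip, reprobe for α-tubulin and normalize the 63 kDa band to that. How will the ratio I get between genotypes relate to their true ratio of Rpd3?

The original TAP tag contains two IgG-binding domains from protein A, which bind rabbit IgG particularly well. Boiling in SDS won't reliably stop that, because these small domains refold on the membrane, and they have no disulfides for mercaptoethanol to break. So your fusion will capture the anti-Rpd3 antibody, and possibly the secondary too, whatever their specificity.

Ordinarily that would just give an extra band, but here it runs at about 63 kDa, on top of Rpd3, and only in the overexpressing flies. Your measured overexpressor-to-control ratio will therefore be too high, probably by a lot given the strong expression. Unchanged or even reduced Rpd3 could look like an increase. Tubulin normalization, linear exposures and four pools won't correct that.

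I'd switch to a tag without protein A, or clear the fusion from a suitably nondenaturing lysate with IgG beads, checking that Rpd3 isn't lost too. A duplicate blot with nonimmune rabbit IgG in place of the primary will show whether any tag signal remains.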